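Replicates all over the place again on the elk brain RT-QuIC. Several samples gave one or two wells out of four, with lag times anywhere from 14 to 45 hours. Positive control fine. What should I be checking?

My best bet is seed near the detection limit, either from weak positives or from brain homogenate inhibiting the reaction. Spontaneous conversion comes next, then carryover. A strong positive control can look fine through all three.

Check your negative elk brain wells first. If they also fire, especially late, suspect spontaneous conversion. Try another substrate lot, thaw it gently, pass it through a 100 kDa filter and make fresh SDS diluent. Verify the temperature and look for evaporation in edge wells. If hits cluster beside positives or follow processing order, suspect carryover and recut with disposable blades, loading positives last.

To separate these in one run, vortex and briefly clear fresh homogenate aliquots, then test a few problem samples at 10⁻³, 10⁻⁴ and 10⁻⁵ with eight wells each. Include matched negative brain and unseeded wells. Improvement on dilution means inhibition, so use the more dilute sample. Hits that fade on dilution with flat negatives suggest scarce seed, which iron oxide bead or phosphotungstate enrichment can help. Similar scatter in the negatives means background, so shorten the cutoff or lower the temperature, checking that a weak positive still comes up.

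Treat these samples as inconclusive for now. If they stay that way, test retropharyngeal lymph node and request obex IHC, since some elk are positive in only one tissue.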